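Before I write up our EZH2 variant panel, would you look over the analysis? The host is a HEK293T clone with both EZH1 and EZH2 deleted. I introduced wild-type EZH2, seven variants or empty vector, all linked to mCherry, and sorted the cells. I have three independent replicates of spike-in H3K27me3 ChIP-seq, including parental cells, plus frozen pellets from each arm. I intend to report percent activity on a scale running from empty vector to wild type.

Set 0% with your empty-vector cells, as you intended. That baseline becomes misleading when a paralog can rise in the knockout and fall again on rescue, leaving unrescued cells with background methylation that the other arms lack. EZH1 appears able to do this after EZH2 loss, and a catalytically dead rescue is then the proper zero. Your host has no EZH1, so that source of unequal background is absent and you need no additional arm.

1. Check the clone's validation records for loss of both proteins. H3K27me3 in empty-vector cells should be at assay background, since PRC2 has no catalytic subunit there.

2. Blot EZH2 from the frozen pellets. Matching mCherry does not guarantee matching protein, so confirm that the variants and wild type are at similar, near-endogenous levels.

3. Test assembly by co-immunoprecipitation with SUZ12 or EED. Flag any variant that is unstable or fails to assemble, because its low score would say little about catalysis.

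4. Define one set of target regions from the parental cells, and calculate S, the spike-in-normalized signal over those regions, for every sample. Keep the spike-in scaling throughout, because normalizing to read depth would conceal global changes in the mark.

5. Compare wild-type rescue with parental cells. If restoration is incomplete, say so, and make clear that 100% refers to the rescued level.

6. Within each replicate, calculate activity (%) = 100 × (S_variant − S_empty)/(S_WT − S_empty). Show all three values with their mean, and treat scores within the baseline's scatter as undetectable activity.

7. Describe the results as activity in cells. A variant at zero might have an intact active site but poor nucleosome contact. If you want to claim a mechanism, compare its activity on free histones and on nucleosomes in vitro.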